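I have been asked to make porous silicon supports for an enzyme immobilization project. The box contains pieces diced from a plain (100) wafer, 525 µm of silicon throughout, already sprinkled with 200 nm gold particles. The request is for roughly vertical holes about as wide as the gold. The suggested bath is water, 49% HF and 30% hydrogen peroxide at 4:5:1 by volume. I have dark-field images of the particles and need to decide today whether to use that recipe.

I will start with the concentrations. The stocks are about 29 M HF and 9.8 M peroxide, so the bath contains about 14.5 M and 1 M respectively. The molar ratio ρ = [HF]/([HF] + [H2O2]) is about 0.94, above the usual 0.7 guideline for straight pores.

Is there a reason to distrust that guideline? It can fail when the silicon is only 12–18 nm thick and lies on oxide. There, even 0.15 M peroxide can send large gold particles sideways to cut narrow slits, probably because they cannot go down and still have ample oxidant. Such films need about 20 mM peroxide in concentrated HF.

These pieces are silicon for their full 525 µm. The particles will never meet an oxide floor, so they can keep sinking. The ordinary rule applies, and cutting the peroxide fiftyfold would slow the etch for no good reason. I will use the suggested bath as follows.

1. I will set up with full HF precautions, including a fume hood, compatible plasticware, protective clothing, calcium gluconate and a trained colleague nearby. A small splash at this strength can be fatal.
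2. I will freshly mix the smallest practical volume at 4:5:1.
3. I will etch a few spare pieces for different times, starting near one minute, then rinse and dry them and collect the liquids as HF waste.
4. I will compare the openings in top-view SEM with the particle density in the dark-field images, expecting widths close to the particle size.
5. I will cleave the spares and check depth and direction in cross section, as I would for any new wafer.
6. I will choose the time that gives a suitable depth and process the rest.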